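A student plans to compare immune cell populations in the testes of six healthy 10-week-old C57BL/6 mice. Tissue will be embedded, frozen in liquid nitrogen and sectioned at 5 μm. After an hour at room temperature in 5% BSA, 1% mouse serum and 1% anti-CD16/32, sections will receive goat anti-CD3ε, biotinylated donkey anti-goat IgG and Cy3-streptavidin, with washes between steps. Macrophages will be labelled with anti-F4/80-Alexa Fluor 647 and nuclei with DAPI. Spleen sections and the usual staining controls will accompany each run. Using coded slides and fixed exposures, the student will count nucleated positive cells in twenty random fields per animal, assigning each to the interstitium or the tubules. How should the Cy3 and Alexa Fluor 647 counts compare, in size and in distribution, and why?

Alexa Fluor 647-positive macrophages should greatly outnumber Cy3-positive T cells, by very roughly five- to tenfold or more, and both should lie outside the tubules. Macrophages are the main testicular leukocytes, living among Leydig cells and along tubule walls. T cells are sparse in this immunosuppressive environment, and the tubule wall and Sertoli cell barrier exclude both from healthy seminiferous epithelium.

Nonspecific staining could distort this if Fc receptors on macrophages captured antibody, or streptavidin bound endogenous biotin, making interstitial cells look like T cells. However, it would have to label a large number of cells convincingly to erase such a difference. BSA, serum and anti-CD16/32 suppress nonspecific antibody binding, the usual no-primary and isotype controls would expose background from either source, and spleen shows what true CD3 staining looks like.

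The expectation therefore stands. Most fields should contain several interstitial or peritubular macrophages, while T cells appear as occasional single interstitial cells, with many fields having none. Counts inside the tubules should be essentially zero for both.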